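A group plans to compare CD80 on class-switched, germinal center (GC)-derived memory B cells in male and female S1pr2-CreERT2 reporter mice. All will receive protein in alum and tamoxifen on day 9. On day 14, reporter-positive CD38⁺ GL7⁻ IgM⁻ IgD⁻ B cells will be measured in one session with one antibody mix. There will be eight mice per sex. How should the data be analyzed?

Model answer: Day-to-day staining variation is the obvious worry, but a single session and mix remove it.

A subtler issue is inferring origin from one driver, which misleads if other cells express it and enter the measurement. A supposedly excretory-specific worm promoter, for example, is also active in other embryonic tissues. Similarly, about half of S1pr2-labeled memory can be GC-independent, even with later tamoxifen. Findings are mixed, so studies of total GC memory should check with a division reporter, as isotype gates lose real members and bait can enrich contaminants.

Here, however, the target is switched memory. The GC-independent cells in this kind of immunization are almost all unswitched, so the planned gate excludes them, and the unswitched GC progeny it discards lie outside the question. Keep the gate, calculate median CD80 per mouse, and compare the sexes with mice as replicates, stating the conclusion for switched memory.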